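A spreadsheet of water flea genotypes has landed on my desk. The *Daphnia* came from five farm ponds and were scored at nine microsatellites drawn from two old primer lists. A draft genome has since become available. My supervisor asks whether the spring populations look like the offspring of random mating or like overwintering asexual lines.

Two lists made without a genome could easily target the same stretch of DNA under different names. If they do, those markers will be associated however freely the animals mate, and a test that shuffles them independently could suggest asexuality. Among nine equally variable markers there are 36 pairs, so one duplicate would add about 1/36, or 0.03, to r̄d, the standardized index of association. Removing repeated genotypes would leave that bias in place.

My first job is therefore to place the primers on the draft. Wherever products nest, overlap or adjoin, I keep just one, judged on readable peaks, then missing calls, then diversity. Separate contigs do not guarantee independence, so I will also look for outstanding pairs with `pair.ia`.

Clone assignment has to wait until that list is settled. Afterwards I check for a plateau in the genotype accumulation curve, keep one animal per genotype per pond, and run `ia(x, sample = 999)`. The uncorrected data get a secondary run. Exchanging each retained marker for its partner should leave my answer unchanged.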